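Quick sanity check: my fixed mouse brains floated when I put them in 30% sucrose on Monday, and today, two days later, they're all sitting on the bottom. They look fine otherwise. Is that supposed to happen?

Yes, that's exactly what should happen. Fixed brains start out less dense than 30% sucrose and sink as it soaks in. Two days is typical for a mouse brain, and sinking means they're ready to freeze.

Blot off the surface sucrose, then freeze them in OCT on dry ice for the cryostat, or directly on the stage for a sliding microtome. Store frozen blocks tightly wrapped at −80 °C, and give them about 30 minutes in the cryostat at around −20 °C before cutting.

If you can't get to them today, they'll be fine in the sucrose at 4 °C for several more days. Add 0.02% sodium azide if it might be over a week.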